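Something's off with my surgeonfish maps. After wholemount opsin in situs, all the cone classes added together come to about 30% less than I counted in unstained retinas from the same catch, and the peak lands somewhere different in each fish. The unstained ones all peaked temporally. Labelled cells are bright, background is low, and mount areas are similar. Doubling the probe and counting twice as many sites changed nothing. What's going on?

My best bet is that patches of cones are coming off during dissection or hybridization. Damage falls differently in each retina, which would both lower the total and move the peak, while surviving cells still stain brightly. Your checks already argue against weak probe, sparse sampling and a change in area.

Revisit some low count sites, especially temporally, under DIC or with the condenser stopped down, and focus through the photoreceptor layer. Holes in the mosaic mean lost cones. An intact mosaic containing blank cones means a labelling gap, and a complete, fully labelled mosaic points to counting.

If cones are missing, dark adapt for two hours, fix overnight in fresh 4% paraformaldehyde, and bleach adherent pigment instead of peeling it. Halve the proteinase K, postfix for 20 minutes, and change solutions without moving the retina. Inspect the discarded pigment epithelium and wash sediment for cones to find the step responsible.

If cones are present but blank, irregular patches suggest that vitreous or folds kept reagents out, so clean the retinas more thoroughly and incubate them singly. Blanks in a consistent region or mosaic position suggest an opsin your probes miss, such as another rh2 copy, which you can check against retinal RNA sequencing. If everything is labelled, make sure you scored double cones the same way in both datasets. Neither a missing probe nor a counting rule readily explains wandering peaks alone, though.

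Check orientation too, since notches get lost in processing and a mount can be flipped or a left eye mistaken for a right. That could scatter the peaks, but would not lower the total.

You may already have the maps you need. If intact patches in every region show that an opsin fills a recognizable cone type, take its densities and peaks from that type in your unstained retinas. Opsins in only a subset of identical looking cones still need the labelled maps. For those, exclude visibly damaged sites instead of entering low counts, drop any retina with extensive temporal damage, and treat densities as probable underestimates. Next time, leave one eye per fish unhybridized, and image the same few fields in the other before and after hybridization. If losses persist, you could estimate those subsets from unstained densities and class proportions in matching intact stained areas or oriented sections, though this assumes blank cones are truly negative.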